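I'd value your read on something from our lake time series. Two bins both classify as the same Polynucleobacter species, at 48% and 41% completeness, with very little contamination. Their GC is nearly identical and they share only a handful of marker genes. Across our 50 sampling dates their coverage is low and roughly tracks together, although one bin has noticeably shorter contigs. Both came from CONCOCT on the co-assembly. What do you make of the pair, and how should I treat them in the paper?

My best bet is that they're two parts of one population's genome. Matching taxonomy, GC and coverage, with largely complementary markers, all point that way. Two independent genomes at those completeness levels would share roughly a fifth of the marker set by chance. CONCOCT can split genomes like this because it adds pseudocounts and takes logs, which distorts near-zero coverage, especially for short contigs. Many shallow dates may make that worse. The main alternative is coexisting close relatives, which is common in Polynucleobacter.

I'd check in this order:

1. Pool the contigs and run CheckM2, plus CheckM for marker counts. Completeness around 80 to 85% with contamination under 5% supports merging. A large rise in duplicated markers suggests two populations.

2. Inspect the shared markers. Fragments of one gene at contig ends suggest an assembly break, whereas complete, divergent copies suggest separate strains or species.

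3. Plot the ratio of the bins' coverages across dates, leaving out those with barely any reads. A steady ratio near one supports a single genome, while sustained or seasonal shifts suggest two. This is more telling than correlation, since relatives often bloom together.

4. Align both bins to the closest complete reference. They should cover mostly different regions at similar identity. ANI between the bins themselves is unreliable when they overlap so little.

If these agree, merge them, inspect the result in anvi'o to remove outlying contigs, and recalculate abundance. Report one medium-quality population MAG, state that it was manually merged from two CONCOCT bins, and put the before and after statistics in the supplement. It may still be a composite of strains, so avoid strain-level claims or arguments from missing genes.

If the evidence is mixed, try rebinning with MetaGen, which models raw read counts and so suits many shallow samples. Its advantage doesn't hold everywhere, and it can lump relatives that rise and fall together, so recheck the markers. You could also try MetaBAT 2 or SemiBin2, or reassemble the few dates with the highest coverage. Failing that, report two partial bins that may represent one population. Both fall below the 50% MIMAG threshold for medium quality, so keep them out of that count and describe their dynamics together at species level.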